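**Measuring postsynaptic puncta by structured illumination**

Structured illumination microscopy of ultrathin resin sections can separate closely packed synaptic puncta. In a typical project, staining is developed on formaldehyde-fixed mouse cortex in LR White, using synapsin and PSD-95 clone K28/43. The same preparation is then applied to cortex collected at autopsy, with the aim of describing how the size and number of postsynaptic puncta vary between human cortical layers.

Before collecting measurements, test several PSD-95 clones on the autopsy blocks themselves. Begin with K28/77 and include K28/74 and K28/37. These come from the same immunization as K28/43 and label resin-embedded autopsy cortex, where K28/43 yields little but stray, nonspecific spots. A pilot on mouse or even surgical human tissue cannot reveal this failure, and finer optics cannot recover an unlabeled synapse.

Titrate each candidate on serial 70 nm sections from several donors, together with synapsin and an independent PSD-95 antibody. Real puncta usually continue through two or more sections, face presynaptic labeling and stay out of nuclei. Exclude autofluorescent lipofuscin. Using the reference marker to define synapses, rank clones both by synapses detected per unit volume and by synapses detected divided by total puncta. Use the best clone throughout.

Try this before weakening fixation, which can compromise other targets, or removing resin, which damages ultrastructure. Support for these clones in autopsy tissue is limited and does not establish complete detection, so verify any low count with another working clone.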